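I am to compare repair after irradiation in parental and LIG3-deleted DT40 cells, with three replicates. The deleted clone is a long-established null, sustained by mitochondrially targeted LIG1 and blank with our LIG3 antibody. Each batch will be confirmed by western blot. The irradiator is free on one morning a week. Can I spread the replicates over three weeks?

I would be letting a protein's detection speak for its function, and things can remain detectable after they stop working. Just after induced LIG3 deletion, ligation can collapse by days 2 to 3 while the band inexplicably stays. Reports vary, so with freshly induced cells I would check by extract plasmid joining, which mainly reports LIG3, and finish before apoptosis begins around day 4.

But that trap needs a lingering band and a decline to be timed. This clone has neither. Its original LIG3 was diluted away many generations ago, and the mitochondrial ligase removes the deadline. I'll book three weekly sessions, use cultures at matched densities, and confirm each batch by blot as planned.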